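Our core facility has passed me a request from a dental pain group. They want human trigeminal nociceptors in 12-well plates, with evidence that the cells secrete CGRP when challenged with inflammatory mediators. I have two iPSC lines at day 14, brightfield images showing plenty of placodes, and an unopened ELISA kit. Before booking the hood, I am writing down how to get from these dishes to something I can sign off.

Whether these neurons keep making CGRP depends on what accompanies them at passage. Carried over with their flat neighbors, most stay peptidergic, probably through a signal nobody has identified. Purified placodes turn non-peptidergic. Rat astrocytes wouldn't rescue this order either, because they bring back expression and basal secretion without the response to inflammatory soup. Skipping passage would give me overgrown dishes.

Tomorrow, then, the whole dish goes into Accutase, and no cell type gets discarded. I'll let the microscope tell me when digestion is sufficient and gently break everything into single cells. The suspension goes into medium supplemented with 2 µM forskolin, 20 ng/mL BDNF, 0.2 mM ascorbic acid, N2 and B27 without vitamin A. I need Matrigel-coated plates ready beforehand, as that coating plus forskolin helps survival. At 200,000 cells/cm², counting all types, a 3.8 cm² well takes 760,000 cells.

Then I wait until differentiation day 55 at the earliest. The wells will look untidy, and I must warn the dental group that cleaning them up with antimitotics or sorting could cost them the phenotype.

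For sign-off, early CGRP or TRPV1 staining won't do, since either fate shows it. I want mature cells double-positive for CGRP and a neuronal marker. Lingering RUNX1 and RET in CGRP-negative neurons would signal the wrong fate. Capsaicin at 10 µM should activate around half the neurons.

The deciding measurement is the ELISA ratio of soup to vehicle after 24 hours, which should be somewhere near three to five. I'll hold forskolin constant because it also drives secretion. Separate wells get 80 mM KCl for four hours as a positive control. Others get 10 µM sumatriptan from an hour before soup until collection, which should blunt release.

I can't assume this sparsely tested method suits every donor, so each line gets all these checks.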